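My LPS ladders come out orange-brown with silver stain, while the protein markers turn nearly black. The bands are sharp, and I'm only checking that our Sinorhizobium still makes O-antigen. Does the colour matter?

No, the colour doesn't matter for this. Silver commonly stains LPS orange-brown and proteins darker, because the shade depends on the size of the silver particles deposited. A sharp ladder above the fast-running lipid A and core band is good evidence that your Sinorhizobium still makes O-antigen.

There's no need to develop for longer, which mostly adds background. Photograph the gel soon after stopping it, ideally with your parent strain alongside, and carry on.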